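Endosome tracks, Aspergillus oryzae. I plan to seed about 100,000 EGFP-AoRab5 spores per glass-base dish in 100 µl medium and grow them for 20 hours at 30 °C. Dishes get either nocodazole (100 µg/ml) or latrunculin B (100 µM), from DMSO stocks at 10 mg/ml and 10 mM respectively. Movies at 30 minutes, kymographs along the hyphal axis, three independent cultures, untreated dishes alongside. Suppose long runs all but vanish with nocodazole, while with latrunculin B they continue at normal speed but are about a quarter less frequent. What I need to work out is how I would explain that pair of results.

Long-range endosome transport runs on microtubules, and actin is not needed for the runs themselves. Kinesin-3 and dynein carry Rab5 endosomes along the hypha, so removing their tracks abolishes long runs. Normal speed in latrunculin B means those motors still work.

The lower frequency is most likely indirect. Actin patches drive endocytosis, and actin also sustains tip growth, so 30 minutes without it should leave fewer new endosomes to move.

Could the solvent be responsible, given that the controls are untreated? Both drugs are diluted 1:100, so both sets of dishes contain 1% DMSO. Runs persist at full speed in the latrunculin dishes, which rules out DMSO as the cause of the nocodazole result. Hyphae generally tolerate that dose for half an hour, so it is also an unlikely source of the smaller drop, though only a DMSO dish would exclude it.

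I will count puncta per length of hypha in the same movies. Fewer puncta with an unchanged moving fraction would support reduced supply.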